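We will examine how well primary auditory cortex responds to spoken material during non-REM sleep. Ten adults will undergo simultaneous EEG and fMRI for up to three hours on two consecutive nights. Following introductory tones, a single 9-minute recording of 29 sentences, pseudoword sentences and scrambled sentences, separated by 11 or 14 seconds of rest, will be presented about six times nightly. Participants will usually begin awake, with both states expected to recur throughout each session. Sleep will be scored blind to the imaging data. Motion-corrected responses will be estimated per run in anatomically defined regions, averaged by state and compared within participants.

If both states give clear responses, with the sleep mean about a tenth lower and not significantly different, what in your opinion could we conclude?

The BOLD signal follows blood oxygenation driven largely by local synaptic activity, so your sentence-versus-rest contrast measures whether sound drives the region above the scanner noise. If sleep shut that drive off, the sleep response should collapse. The question is whether anything else could hold it at nine tenths of the waking level.

The main candidate is wakefulness within runs labelled as sleep, since nine minutes can span both states and speech can cause arousals. But if sleeping cortex were silent, roughly nine tenths of those trials would need to be effectively awake, which EEG scoring would hardly miss. Modest mixing could shrink the difference, so check stable, arousal-free stretches. Evoked K-complexes and altered vascular responses could also shift the amplitude, but are unlikely to manufacture a nearly full-sized auditory response.

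Adaptation also deserves a thought, because the first presentation is usually heard awake. However, both states recur, the sentences are separated by long rests, and each returns only after nine minutes or more. If the first of about six waking runs were 20% larger, it would inflate the waking mean by only about 3%. That could explain part of your small gap, but it works against finding a preserved sleep response and cannot create one. Dropping the first run of each night would check it.

I would conclude that primary auditory cortex remains clearly responsive to spoken material during the non-REM stages you sampled, at a broadly similar BOLD amplitude to wakefulness. Report the paired difference with its confidence interval, since ten participants may leave a moderate reduction possible and nonsignificance does not establish equality. The result would argue against a wholesale block of sound before it reaches cortex, though it would not show that neuronal firing is unchanged or that the sentences are understood.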